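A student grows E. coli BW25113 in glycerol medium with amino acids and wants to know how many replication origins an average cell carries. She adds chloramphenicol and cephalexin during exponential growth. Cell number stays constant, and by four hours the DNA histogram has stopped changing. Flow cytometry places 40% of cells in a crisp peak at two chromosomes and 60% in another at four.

**What can she conclude?**

Cells averaged at most 2 × 0.4 + 4 × 0.6 = 3.2 origins at treatment. Chloramphenicol arrests translation promptly but allows further initiation, potentially inflating the count by roughly a quarter.

**Why are crisp peaks insufficient reassurance?**

Rounds begun after treatment also finish, producing whole chromosomes.

**How should she obtain a reportable count?**

She should repeat with rifampicin (300 µg/ml), which stops initiation earlier, plus cephalexin (36 µg/ml) for four hours. Because experience differs among laboratories, she should also run her original treatment on half the culture and compare means.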